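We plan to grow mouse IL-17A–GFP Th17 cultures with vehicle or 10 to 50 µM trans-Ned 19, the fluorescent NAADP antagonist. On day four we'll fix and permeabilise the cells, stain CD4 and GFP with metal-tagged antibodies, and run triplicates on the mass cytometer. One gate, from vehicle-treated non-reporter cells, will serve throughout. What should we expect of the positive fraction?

A glowing drug and a drug-free gate would often spell trouble, because background sharing the target's channel is counted as target. Fecal NMR suffers this way when a broad underlying signal is integrated with a metabolite's peak. In fluorescence cytometry, trans-Ned 19 can inflate GFP readings even with UV off, so each dose needs its own gate from equally dosed GFP-negative cells.

But that requires a detector that collects light. Yours vaporises each cell and counts metal ions by mass, so the drug's fluorescence has no route into the measurement.

The positive fraction may well rise, since trans-Ned 19 can truly increase IL-17A reporter frequency in these cultures, though I can't promise by how much. Keep your single gate and compare the doses as planned.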